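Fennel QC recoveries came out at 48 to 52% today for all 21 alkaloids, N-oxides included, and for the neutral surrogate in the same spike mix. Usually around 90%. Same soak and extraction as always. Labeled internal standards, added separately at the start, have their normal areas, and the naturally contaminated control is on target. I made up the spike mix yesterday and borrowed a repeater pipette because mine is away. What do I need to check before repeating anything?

Check the borrowed repeater first, because you almost certainly added half the intended spike. Everything in that mix fell equally, whatever its chemistry, while the internal standards and contaminated control show that extraction and measurement are fine.

- The repeater may have delivered half the volume. On many models the dial setting gives a different volume for each tip size, so a 2.5 mL tip in place of a 5 mL one halves it. Using the same tip and setting, discard the first stroke and weigh ten aliquots of water. Each 100 µL should weigh about 100 mg.
- The new mix may be half strength. Dilute it with a different, verified pipette and inject it against your calibration standards or the previous mix. If it reads 50%, look for a shared step, such as the flask size or an intermediate dilution, and remake it. The repeater could be responsible here too if you used it for the preparation.
- If both pass, check the expected concentration, sample mass and dilution factor in the recovery calculation.

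Once you find the factor of two, document it and extract a fresh spiked QC and blank. The sample results are probably sound, so you may be able to release them under a recorded deviation if your procedure allows. Quarantine the new mix until it is verified.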